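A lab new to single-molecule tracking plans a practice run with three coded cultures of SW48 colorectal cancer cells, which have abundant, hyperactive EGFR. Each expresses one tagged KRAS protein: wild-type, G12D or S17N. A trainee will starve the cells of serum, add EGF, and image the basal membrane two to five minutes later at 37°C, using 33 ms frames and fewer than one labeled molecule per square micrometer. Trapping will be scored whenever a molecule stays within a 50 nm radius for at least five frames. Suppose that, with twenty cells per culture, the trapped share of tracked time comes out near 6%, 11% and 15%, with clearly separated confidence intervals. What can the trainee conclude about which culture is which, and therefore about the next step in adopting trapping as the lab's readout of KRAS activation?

My first instinct is to call 6% S17N, 11% wild-type and 15% G12D. But that assumes trapping rises with GTP loading, which is the very thing the lab needs to establish.

Could the differences be tracking artifacts? Sparse labeling makes mislinking unlikely, and freely diffusing KRAS should rarely stay within 50 nm for five frames. All cultures share the same settings. I'll accept that these cultures differ, although twenty cells from one culture don't establish reproducibility.

Must G12D exceed wild-type? Two to five minutes after EGF, with abundant, hyperactive EGFR, wild-type should be near peak activation. It could approach G12D in GTP loading and might exceed it in trapping, so I can't confidently order those two.

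Surely S17N is at least the lowest? It should be lowest in GTP loading. However, it acts as a dominant negative by holding on to exchange factors such as SOS, and activated EGFR recruits SOS into membrane complexes. In these cells, at this moment, inactive S17N might be held still for long periods and could even give the 15%, though results on this differ between labs. That is only a risk, but nothing stated excludes it, and the score cannot distinguish binding to an activator from binding to an effector.

So three well-separated values could look like successful validation while the labels were guessed backward. Opening the code costs nothing and removes that guess.

I conclude that the trainee cannot identify any culture from these numbers, and the lab should not yet adopt trapping as its activation readout. The next step is to unblind, then compare trapping with a RAF-binding pull-down of the tagged KRAS in matched cultures, with and without EGF. I expect S17N to have little GTP bound, so substantial trapping there would show that the score also reports something besides activation. I am confident the assignment is unsupported, and unsure which order will emerge.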